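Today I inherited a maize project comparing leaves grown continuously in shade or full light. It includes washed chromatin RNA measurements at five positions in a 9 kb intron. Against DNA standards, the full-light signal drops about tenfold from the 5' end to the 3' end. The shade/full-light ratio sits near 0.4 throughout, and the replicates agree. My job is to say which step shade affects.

Most people would read the constant ratio as lower initiation, and here I agree. That reading fails when slowly degraded lariats remain on chromatin and flatten the underlying profile, concealing a splicing change. My control drops tenfold, so its gradient is plainly intact, and faster splicing would have pulled the 3' ratios down furthest. I need no retention fit. I will confirm across replicates that the ratio has no trend, average it, and report productive initiation at about 40% of the full-light rate, assuming steady state and little termination within the intron.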